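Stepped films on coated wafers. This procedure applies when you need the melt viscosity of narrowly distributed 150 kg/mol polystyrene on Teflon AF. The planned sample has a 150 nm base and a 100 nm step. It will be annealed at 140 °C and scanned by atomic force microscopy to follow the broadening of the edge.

Anneal an identical film on uncoated silicon beside every sample.

1. Plan for a slip length b of roughly 300–350 nm, because long polystyrene chains slip on this coating even in slow levelling. Start with one sixth of the no-slip annealing time.
2. Fit the silicon profile with b = 0 to obtain surface tension divided by viscosity, since one profile cannot reliably separate slip from viscosity.
3. Fix that ratio and the measured thicknesses. Fit only b on Teflon AF, replacing h³ with h³ + 3bh² in the levelling equation.
4. Report b and the silicon viscosity, because theory predicts that ignoring slip understates viscosity severalfold.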